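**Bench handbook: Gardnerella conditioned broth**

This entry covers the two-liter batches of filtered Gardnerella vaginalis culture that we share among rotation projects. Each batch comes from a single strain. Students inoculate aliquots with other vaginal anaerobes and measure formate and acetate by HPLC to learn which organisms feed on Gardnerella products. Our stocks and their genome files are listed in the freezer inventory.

1. Exclude the type strain, ATCC 14018. Its pyruvate formate-lyase gene contains an early stop codon and it secretes no detectable formate, so formate consumers would be overlooked.
2. Start with UPII 315-A, because it shares the formate output of other Gardnerella.
3. Check that your candidate's genes for each measured acid are full length, since species annotations hide individual defects.
4. Before scaling up, assay triplicate 48-hour cultures against sterile broth, because turbidity cannot demonstrate secretion.
5. Consider type status last, since it fixes a name without guaranteeing typical metabolism.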